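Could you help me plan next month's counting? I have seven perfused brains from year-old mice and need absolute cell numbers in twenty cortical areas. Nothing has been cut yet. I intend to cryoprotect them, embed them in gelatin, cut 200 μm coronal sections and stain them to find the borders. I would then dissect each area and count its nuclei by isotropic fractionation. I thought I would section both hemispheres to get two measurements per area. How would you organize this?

Keep one hemisphere from every mouse unsectioned. It will tell you how much the other side loses during processing, which matters more here than a second measurement. With your workflow, the areas can sum to only about 70-75% of the intact count, even if you skip washes and collect every visible piece. Two sectioned sides could agree beautifully while sharing that shortfall.

1. Write down the outer cortical boundaries and how you will treat white matter. Apply these rules to both sides, or a dissection difference will distort your measure of loss.
2. Dissect the cortex whole from the reserved hemisphere, homogenize it and determine its total nuclei.
3. Section and stain the other hemisphere as planned, pooling the pieces of each area.
4. Homogenize each pool in a known volume, such as 500 μl containing DAPI. Take aliquots directly from the homogenizer, and multiply concentration by volume.
5. For each mouse, divide the intact total by the sum of its twenty areas to obtain F.
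6. Multiply each of that mouse's areas by F, then average across animals. Publish raw counts and factors beside the corrected values.

Look at whether the seven factors resemble each other, and revisit the dissection notes for any that stands apart. Also compare your intact totals with independent counts that use your anatomical definition. The corrected areas will automatically add up to the intact total, so that is no test.

Expect F to be somewhere near 1.4, but use what you measure, since experience with that figure is narrow. If a reserved hemisphere is ruined, any factor you substitute should be marked as borrowed. For 1.4, allow at least 1.25-1.6.

Finally, state that you assume the hemispheres are symmetric and that all areas and cell types lose the same fraction. Scaling will not alter regional percentages or rescue an area that suffered extra loss.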